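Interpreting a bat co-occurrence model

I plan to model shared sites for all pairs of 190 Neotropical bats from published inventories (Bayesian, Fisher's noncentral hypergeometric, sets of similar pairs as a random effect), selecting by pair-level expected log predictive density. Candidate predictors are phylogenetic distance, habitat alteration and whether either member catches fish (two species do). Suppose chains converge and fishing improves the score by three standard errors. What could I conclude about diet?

The obvious reading is that fishing affects which bats share sites, since a gain of three standard errors looks convincing.

That standard error, however, treats 17,955 pairs as independent, and all 377 fishing pairs involve one or both of just two species. Anything peculiar to those bats, such as range, roosting or detectability, is counted hundreds of times. A random effect for sets of similar pairs does not absorb species identity, and leaving out one pair leaves the same fisher's other 188 pairs in training. The predictor can therefore win simply by labelling two distinctive species. Convergence only indicates that the sampler worked.

You could add random effects for both members, hold out whole species, and compare the gain with those from labelling random species duos as fishers. Many duos may score as well, and dietary replication will still be at most two.

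The dietary reading therefore does not hold. These two bats may co-occur with others unusually, but you cannot attribute that to eating fish.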